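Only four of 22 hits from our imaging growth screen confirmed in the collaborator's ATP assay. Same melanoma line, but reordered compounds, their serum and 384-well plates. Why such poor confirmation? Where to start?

My best bet is that the assays disagree because they measure different things. Imaging counts cells, whereas ATP roughly tracks biomass. Cells arrested by CDK4/6 inhibitors or DNA-damaging agents keep enlarging, so a well can hold half as many cells with nearly the same ATP. Look at your original images first: fewer, larger cells among the 18 failures would support this.

Next likeliest is that some hits were never real, especially if you screened once at one concentration. Check whether the failures sat near the cutoff, clustered at plate edges or had poor focus or segmentation. If the four survivors were your strongest hits, suspect noise or a modest potency shift.

Third is the culture conditions. Overseeded 384-well controls plateau early, letting inhibited wells catch up, and shorter exposure also hides cytostatic effects. Ask for their raw data, density and timing, and aim for at least two doublings with controls still subconfluent, often 500 to 1,000 cells per well for 72 hours. Their serum could also bind compounds or supply rescuing growth factors, particularly at a higher percentage.

Finally, the compounds may differ. Library stocks can owe their activity to impurities or degradation products, while fresh powders sometimes fail to dissolve fully.

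To separate these, take about six failures and two confirmed hits, and run old and new stocks side by side in your lab, in both sera, as eight-point, threefold dilutions in triplicate. Include matched DMSO, a staurosporine control and a day-zero count. Image the plates live, then measure ATP in the same wells.

If counts fall but ATP holds, it's the readout, and you should confirm by nuclear counting. If only old stock works, check both by LC-MS. If activity follows the serum, share one lot. If neither stock works, drop that hit. If everything works in your hands, swap cells, check their identity and mycoplasma status, and have the collaborator titrate density. Colony formation can settle any important hits still in dispute.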